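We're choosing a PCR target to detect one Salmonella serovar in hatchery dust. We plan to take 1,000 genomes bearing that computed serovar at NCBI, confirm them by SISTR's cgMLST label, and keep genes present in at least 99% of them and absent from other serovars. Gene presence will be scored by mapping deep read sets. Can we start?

Genes lost in assembly gaps would be most people's worry, but mapping the reads takes care of that. I'm more concerned that your positive set is defined by a secondhand prediction and confirmed by overall resemblance. A resemblance check tends to pass exactly those outsiders that are closest kin. With a 99% threshold, a few percent of genomes from a related serovar would eliminate your most specific genes, and favour targets that also detect the relative.

NCBI's call may not be what you would get from the same software. About 5% can change when SeqSero2 is run locally, mainly to one serovar with a different phase 1 flagellin, while the cgMLST label keeps the original name. The discrepancy is unexplained, and your rate may differ.

Before screening genes, retype everything with SeqSero2, bettercallsal and SISTR, keeping SISTR's antigen call separate. Remove probable mixtures. Put each disputed group on a tree of the relevant locus, fliC for phase 1, alongside confirmed references. Then cluster the allele profiles themselves, and gene content as well. Where all of these oppose the stored name, move the group to your exclusion panel. Search for targets both with and without any groups left unresolved.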